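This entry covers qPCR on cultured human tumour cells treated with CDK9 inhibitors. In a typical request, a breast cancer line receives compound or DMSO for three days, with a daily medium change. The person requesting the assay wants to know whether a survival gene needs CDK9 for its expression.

1. Collect RNA and protein at about four hours and at harvest, because redosing cannot guarantee inhibition. In flavopiridol-treated zebrafish, polymerase II Ser2 phosphorylation can recover by four days of age, as Cdk9 rises and initially reduced gata4 overshoots.
2. Divide treated phospho-Ser2, normalised to total polymerase II, by the matched DMSO value. Ratios clearly below one indicate inhibition.
3. Read the gene's direction from the earliest inhibited sample, because in cancer cells given inhibitors such as seliciclib, a transcript can rebound within a day while phosphorylation remains low.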